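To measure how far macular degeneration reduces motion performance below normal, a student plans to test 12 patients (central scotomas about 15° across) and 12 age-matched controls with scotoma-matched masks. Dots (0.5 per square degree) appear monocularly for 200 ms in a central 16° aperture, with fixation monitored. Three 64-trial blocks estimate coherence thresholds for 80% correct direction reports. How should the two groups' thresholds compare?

Coherence testing was developed for observers with intact fields, and it relies on many visible dots whose motion can be pooled. A 16° aperture covers about 200 square degrees and holds about 100 dots. A centred 15° scotoma or mask hides 88% of it, leaving roughly 12 dots in a rim 0.5° wide. At 20% coherence, only two or three carry the signal, and at an illustrative 5° per second they travel twice the rim's width in 200 ms. There is no time to look around.

The mask therefore handicaps controls severely, and their thresholds cannot represent normal performance. Matching the field loss removes much of the very deficit being sought. Patients who fixate eccentrically would also move their scotoma partly off the aperture, and could outperform controls whose masks stay centred.

With centred scotomas and masks, both groups should have very high or unmeasurable thresholds, with little difference between them. That similarity would not show preserved motion perception. Measuring the shortfall from normal requires unmasked controls, who should do much better than patients. Testing the surviving retina requires a larger or displaced aperture, viewed at matched eccentricity.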